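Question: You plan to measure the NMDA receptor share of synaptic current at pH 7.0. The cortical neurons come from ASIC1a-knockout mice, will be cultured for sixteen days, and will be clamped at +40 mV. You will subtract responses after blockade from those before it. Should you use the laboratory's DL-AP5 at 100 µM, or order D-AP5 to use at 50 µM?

Model answer: Subtraction credits a blocker's whole effect to its named target, so it misleads whenever the drug also alters something else that feeds the signal. Mild acidity makes this worth considering. Near pH 7.0, the L-isomer in DL-AP5 potentiates the acid-sensing channel ASIC1a, and the extra current could conceal part of the block. Wild-type neurons would therefore call for pure D-AP5.

These neurons, however, have no ASIC1a to potentiate. Both options supply 50 µM of the active D-isomer, so a new purchase gains nothing. Use the DL-AP5 at 100 µM, let the block stabilise, and subtract as planned.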